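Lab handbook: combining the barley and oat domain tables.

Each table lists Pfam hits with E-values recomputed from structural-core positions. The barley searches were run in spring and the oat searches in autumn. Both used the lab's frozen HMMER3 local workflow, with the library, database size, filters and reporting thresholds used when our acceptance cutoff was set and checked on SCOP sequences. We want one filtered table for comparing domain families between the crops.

Apply the existing cutoff to both tables. Separate cutoffs are needed when rescored HMMER2 glocal hits are set beside HMMER3 local hits, because HMMER3's wrong-superfamily matches tend to look more significant and may need a threshold hundreds of times tighter. Here, one program and configuration produced everything, including the calibration, so that mismatch cannot arise.

1. Concatenate the tables and add a species column. Their E-values share a scale and need no conversion.
2. Keep rows whose core E-value is at or below the lab cutoff. It was established for this exact workflow, and a different run date gives no reason to repeat that work.
3. Retain coordinates and model coverage, because local alignments can represent only part of a domain.
4. Count accepted hits by family and species. Both crops have now been judged by the same rule.
5. Record the cutoff and workflow version with the results. A later change of program version, library, filters or reporting thresholds would call for recalibration.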